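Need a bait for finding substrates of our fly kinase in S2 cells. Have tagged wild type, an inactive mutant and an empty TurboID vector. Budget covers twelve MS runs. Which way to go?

I'd fuse both the wild type and the inactive mutant to TurboID. Kinase-substrate contacts are usually too brief to survive a pulldown, whereas proximity labeling records them. The mutant may hold substrates longer, but inactive kinases aren't dependable traps, so I wouldn't make it your only bait.

Spend the twelve runs on four biological replicates each of wild type, mutant and TurboID alone, with the control targeted to the same compartment as the kinase.

- Check by blot and imaging that the fusions express similarly and localize correctly, and that the wild-type fusion is active. A metallothionein promoter lets you keep expression low by titrating copper, starting around 50 to 250 µM.
- Pilot 50 to 500 µM biotin for 15 minutes to a few hours at 25 °C, and take the shortest labeling that gives a clear streptavidin blot signal.
- Wash the cells well, since free biotin competes for the beads. Lyse in RIPA, use roughly 1 to 3 mg protein per sample, wash the beads stringently and digest on them.
- Rank proteins enriched over the control with either bait, prioritizing those with conserved sites matching your kinase's motif. Endogenously biotinylated carboxylases will be abundant in every sample.

This gives you neighbors, so test the best candidates with an in vitro kinase assay and Phos-tag blots in cells, including phosphosite mutants. Neither needs more MS time.

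If you care more about phosphorylation sites than proximity, use the runs for phosphoproteomics instead. Deplete the endogenous kinase with UTR-directed dsRNA and compare wild-type, mutant and empty-vector rescue, accepting that some changes will be indirect. Ordinary affinity purification with your existing constructs is the better choice only if a known substrate already coprecipitates well with the mutant.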